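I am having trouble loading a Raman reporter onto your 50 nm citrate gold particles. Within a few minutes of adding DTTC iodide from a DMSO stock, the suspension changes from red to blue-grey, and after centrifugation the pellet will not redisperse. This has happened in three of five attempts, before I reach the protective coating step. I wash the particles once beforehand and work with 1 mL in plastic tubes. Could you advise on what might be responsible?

The dye is most likely aggregating the particles. DTTC is cationic, so it cancels the negative citrate charge that keeps them apart, and blue-grey means they have already clumped before centrifugation. Failing three times in five suggests that you are near the limit, where small differences in mixing decide the outcome.

Use less dye and add it more evenly. Dilute the stock freshly to about 1 to 5 µM in water, then add it dropwise to rapidly stirred gold, starting at about 0.1 µM final. Small volumes of concentrated stock create a local excess that starts aggregation. Keep DMSO below about 1%.

The wash is the next suspect, since it removes stabilising citrate and hard pelleting can seed aggregates. Skip it if you can. Otherwise, spin at roughly 2,000 to 3,000 g for 15 minutes and resuspend in 0.5 to 1 mM trisodium citrate, avoiding PBS or other salty buffers.

To tell these apart, test washed and unwashed particles at 0.03, 0.1, 0.3 and 1 µM dye, with a DMSO-only control for each. Compare their extinction spectra after ten minutes, looking for a falling peak near 530 to 535 nm and a broad rise at longer wavelengths, remembering that DTTC itself absorbs around 760 nm. If both sets fail at the higher doses, reduce the dye. If the washed set fails much earlier, change the wash. Work at about half the highest dose that stays red.

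Add the protective coating within five to ten minutes of the dye, and centrifuge only after coating, because particles carrying dye alone often pellet irreversibly. If the usable dye level gives too little signal, add a small amount of thiol-PEG first, enough for only partial coverage, then the dye, then the remaining PEG. Discard the blue-grey batches, as sonication rarely rescues them.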